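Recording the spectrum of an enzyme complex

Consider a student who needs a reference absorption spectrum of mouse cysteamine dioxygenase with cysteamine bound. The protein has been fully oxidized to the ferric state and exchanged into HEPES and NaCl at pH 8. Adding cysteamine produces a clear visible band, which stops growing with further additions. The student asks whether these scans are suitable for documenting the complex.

Solvent choice matters greatly for ferrous mouse ADO. Glycerol at 55% increases its catalytic efficiency with cysteamine approximately sevenfold, apparently by favoring bidentate coordination, so plain buffer understates its attainable activity. This sample, however, is ferric. On the limited evidence available, that complex does not respond to glycerol, and the ordinary buffer is appropriate. Subtract the blank, correct for dilution and repeat the scan to check stability. Report the spectrum with its oxidation state and buffer composition, drawing no conclusion from it about ferrous turnover.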